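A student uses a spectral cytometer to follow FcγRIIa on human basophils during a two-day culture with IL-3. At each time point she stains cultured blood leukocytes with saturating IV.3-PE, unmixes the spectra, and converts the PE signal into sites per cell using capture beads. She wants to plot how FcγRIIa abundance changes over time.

**1. What does her signal include?**

It includes FcγRIIb, which is abundant on basophils and also binds saturating IV.3. Unmixing cannot separate two receptors carrying the same label.

**2. What should she change?**

Every measurement tube, at every time point, needs validated Fc block followed by unlabeled aglycosylated 2B6 to mask FcγRIIb. She should use 10 µg/mL for about 15 minutes on ice with azide, then add IV.3 without washing.

**3. How can she verify this, given that published findings vary?**

She should confirm that 2B6 nearly abolishes B-cell staining but spares monocyte staining.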